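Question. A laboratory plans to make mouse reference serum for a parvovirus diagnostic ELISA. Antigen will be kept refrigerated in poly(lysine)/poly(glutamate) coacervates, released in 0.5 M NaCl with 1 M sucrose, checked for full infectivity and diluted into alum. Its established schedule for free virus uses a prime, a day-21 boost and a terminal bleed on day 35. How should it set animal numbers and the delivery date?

Model answer. Any calculation from the established schedule borrows the performance of a clean material for one still mixed with its packaging. Passing a test of one activity doesn't justify that loan, since different activities depend on different surfaces, and a residue can block some while leaving others open.

Infectivity shows that this virus can still enter cells. Serum yield depends on epitope exposure and on the adjuvant. Residual polypeptides may cover epitopes or compete for alum, and the salt and sugar may affect alum too, though none of these mechanisms is established. The direction is an empirical matter: such virus raises less IgG than free virus, even without heating. A cohort planned from the old yields risks being bled out for a pool that is too weak.

The laboratory should budget for lower titers, allow no adjuvant bonus for poly(lysine), and fix neither numbers nor date yet. The evidence is too thin to supply a correction factor. It should first schedule a 35-day pilot comparing free and coacervate-derived antigen at equal antigen and alum doses, measure IgG against native virus across serum dilutions, and calculate the ratio of geometric mean titers with a confidence interval. The main cohort can then be sized from the pessimistic end. If the titer itself is inadequate, more mice won't help, and time is needed to test whether removing the polypeptides before adding alum restores it.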